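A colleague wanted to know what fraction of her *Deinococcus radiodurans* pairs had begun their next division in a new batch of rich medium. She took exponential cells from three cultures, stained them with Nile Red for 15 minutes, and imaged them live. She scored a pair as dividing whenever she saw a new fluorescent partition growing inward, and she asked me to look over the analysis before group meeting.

Scoring visible partitions is the usual approach, and it fails when the dye skips them. That happens in live *D. radiodurans* after about 30 minutes with the wall probe BADA, which marks the periphery but leaves growing septa essentially dark. The contrast is useful for following wall growth during a chase, but finding those septa takes a membrane stain.

Her stain, however, was Nile Red, which diffuses through membranes and reveals all septa. Her scoring stands. I told her to divide dividing pairs by total pairs for each culture and report those fractions.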